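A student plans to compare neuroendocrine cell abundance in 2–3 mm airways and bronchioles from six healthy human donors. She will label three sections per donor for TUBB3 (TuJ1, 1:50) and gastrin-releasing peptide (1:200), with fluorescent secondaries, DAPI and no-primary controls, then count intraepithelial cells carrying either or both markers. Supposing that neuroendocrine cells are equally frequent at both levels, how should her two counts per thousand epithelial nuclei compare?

Her two counts per thousand epithelial nuclei should be about the same, within sampling error.

Expressing the counts per nucleus allows for the larger airways having a longer perimeter and a thicker epithelium than the bronchioles. Accepting either marker also means that a shift in the proportion of neuroendocrine cells making gastrin-releasing peptide need not alter the total, provided those cells carry TUBB3. Each cell should be counted once, and only when the stain surrounds a DAPI-positive nucleus, which excludes passing nerve fibres.

Dendritic cells also live in the airway lining, and one might wonder whether TUBB3 in them could distort the comparison. They would need to stain brightly enough to be scored alongside neuroendocrine cells, and also differ appreciably in frequency between the two levels. Strong TuJ1 staining is characteristic of neuronal and neuroendocrine cells and is not an established feature of the dendritic cells in healthy airway epithelium. With the same threshold for clearly stained cell bodies at both levels, there is little reason to expect them to create a difference.

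Neuroendocrine cells are rare, roughly a few to ten per thousand epithelial cells, and sometimes clustered, so individual sections will vary considerably. She should score several thousand nuclei per level in each donor, pool the three sections, and compare the six pairs of values. The ratio between levels should scatter around one.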